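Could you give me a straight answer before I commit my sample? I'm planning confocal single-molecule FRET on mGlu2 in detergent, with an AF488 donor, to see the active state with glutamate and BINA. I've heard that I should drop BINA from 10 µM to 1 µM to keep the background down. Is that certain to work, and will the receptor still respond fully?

Expect it to work, though the support is practical experience with one supplier's BINA on one microscope, so it isn't a guarantee for every lot. Adding BINA raises background at 488 nm. At 1 µM, bursts separate well enough for usable histograms, and with saturating glutamate the flytrap domains still reorient fully. Whether the emitter is BINA, an impurity or the solvent, adding less stock reduces it. Save 10 µM for Cy3B or AF546 at 535 nm, and run your sample with 10 mM glutamate and 1 µM BINA from the same stock.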